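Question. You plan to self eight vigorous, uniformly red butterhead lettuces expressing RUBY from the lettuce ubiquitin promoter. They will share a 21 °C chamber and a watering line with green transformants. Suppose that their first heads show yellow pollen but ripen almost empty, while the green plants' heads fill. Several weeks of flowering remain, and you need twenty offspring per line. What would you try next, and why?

Model answer. Heat is the usual suspect, but the chamber is mild and the green neighbours are seeding.

The only grounds for expecting fertility were growth and pollen colour, both of which precede fertilisation. Early signs flatter a process that breaks down later. Human B cells with a truncated cytokine receptor, for instance, still fire the first internal signal, yet respond poorly afterwards.

Yellow pollen is such an early sign, and trusting it would mean spending the remaining flowers on more selfing. Deep red lettuce with this promoter sets only about 0–50 selfed seeds per plant. It is apparently male sterile, since it accepts normal pollen but fails as a donor.

I would wipe wild-type pollen onto newly opened stigmas at once, tag those heads and harvest about two weeks later, expecting tens of progeny per line. Next time I would stagger wild-type sowings and cross from the first flower, or use the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator.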